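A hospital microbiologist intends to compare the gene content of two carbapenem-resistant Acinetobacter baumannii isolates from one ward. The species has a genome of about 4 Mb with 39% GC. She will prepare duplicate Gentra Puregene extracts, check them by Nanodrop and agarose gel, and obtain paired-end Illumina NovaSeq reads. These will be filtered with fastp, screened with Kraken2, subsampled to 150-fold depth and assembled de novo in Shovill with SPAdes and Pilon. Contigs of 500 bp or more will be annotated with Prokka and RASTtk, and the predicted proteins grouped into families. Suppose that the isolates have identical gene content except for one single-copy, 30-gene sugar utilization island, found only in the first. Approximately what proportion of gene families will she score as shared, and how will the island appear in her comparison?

A gene family is scored as present when its sequence is assembled on a retained contig, called as a protein and clustered with its counterparts. A false absence requires one of those steps to fail in just one isolate.

Assembly fragmentation is the obvious candidate. At 150-fold depth and 39% GC, however, virtually all unique sequence should be covered. Breaks will fall mainly at repeats such as insertion sequences and rRNA operons, and collapsed repeats usually still leave a representative of their protein family. A 4 Mb genome contains roughly 3,600 to 3,800 genes, so lowering the shared fraction by even five percentage points would require losing nearly 200 families. The likely discrepancy is a handful to a few dozen, especially since near-identical genomes tend to break in the same places.

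False differences could also come from split gene calls or contaminating contigs. Duplicate extracts and Kraken2 limit contamination, while comparing like with like for each annotator limits calling differences. Without a real island, these errors would give scattered singletons, often at contig ends or on small, poorly covered contigs. They would not give 30 adjacent, functionally related genes at ordinary chromosomal depth in both extracts of one isolate.

She should therefore score about 99% of families as shared, since 30 out of roughly 3,700 is 0.8%, with a little technical noise added. The island should appear as a block of about 30 families unique to the first isolate, probably on one contig or a few, annotated as sugar transporters, catabolic enzymes and regulators. The count may be slightly lower if some cluster with homologues elsewhere. Mapping the second isolate's reads to the first assembly should show an uncovered interval with normally covered flanks.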